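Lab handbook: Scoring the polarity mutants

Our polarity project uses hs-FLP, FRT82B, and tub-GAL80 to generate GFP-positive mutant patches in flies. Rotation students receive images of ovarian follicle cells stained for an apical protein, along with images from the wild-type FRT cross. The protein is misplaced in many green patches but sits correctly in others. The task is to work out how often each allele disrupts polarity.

Green cells can have the wrong genotype when tub-GAL80 shuts down without recombination. This is common in larval central brain neuroblasts, where clones need verification independent of GAL4. These images come from the ovary, and that background has not been detected in gonads, so use routine scoring.

1. Take GFP-positive patches as mutant, because recombination is the expected source of labeling here.
2. Match controls for age and time since heat shock, because residual protein declines as clones grow.
3. Score coded images against neighboring unlabeled cells, which share the same staining conditions.
4. Record egg chamber stage and clone size, since either may influence whether a defect shows.
5. Divide affected clones by all scored clones, keeping the normal ones, because dropping them inflates penetrance. No background correction is needed.
6. Calculate uncertainty across females, because clones from one animal are not independent.

If the project moves into the larval central brain, add a genotype stain and count clones in unshocked siblings. Good behavior in ovaries cannot vouch for the stock there.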